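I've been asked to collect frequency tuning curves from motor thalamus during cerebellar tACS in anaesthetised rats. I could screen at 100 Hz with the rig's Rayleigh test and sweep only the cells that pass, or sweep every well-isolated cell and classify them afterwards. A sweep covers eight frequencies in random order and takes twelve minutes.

Drifting anaesthesia comes to mind first, but random order keeps it from favouring any frequency. What bothers me is discarding cells on one pooled statistic. A pool reports little when its members are inert or pull against each other. Active Cas9 guides can look dead when plasmid is extracted from whole zebrafish embryos, probably because unedited copies from the cytoplasm are counted with the edited nuclear ones.

My pool is the sum of spike phase vectors, where opposed spikes do worse than dilute. The screen could reject tightly entrained cells, leaving me a biased sample that I couldn't repair.

In this preparation, roughly three quarters of responders at 100 Hz have two peaks about half a cycle apart, a shape commonest where stimulation works best. I'll sweep every cell. At each frequency I'll view the histogram and calculate the phase-locking value on both raw and doubled phases, since doubling turns two opposite peaks into one. A cell responds if the higher value passes 4.2/√N, with N its spike count, and I'll allow for having tested eight frequencies.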